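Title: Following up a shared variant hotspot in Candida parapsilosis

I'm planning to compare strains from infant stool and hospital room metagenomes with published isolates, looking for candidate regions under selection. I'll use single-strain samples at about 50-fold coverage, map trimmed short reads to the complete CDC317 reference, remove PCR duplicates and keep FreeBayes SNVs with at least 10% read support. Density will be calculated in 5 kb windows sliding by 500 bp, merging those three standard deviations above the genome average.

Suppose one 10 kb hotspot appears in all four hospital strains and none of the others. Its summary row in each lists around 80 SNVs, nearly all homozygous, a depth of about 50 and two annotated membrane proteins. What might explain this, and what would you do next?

Eighty SNVs in 10 kb is about 0.8% divergence, which is striking in a species with so little diversity. My first thought is that reads from extra gene copies might be piling onto one reference location, since membrane proteins often belong to families. But that should raise the depth and give mixed alleles: one extra copy on both homologues would produce roughly 100-fold coverage, with the differences near 50% frequency. Here the depth matches the genome average and the calls are nearly all homozygous. The permissive 10% threshold isn't generating those calls either, so I don't think collapsed copies or stray reads from other organisms explain this.

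I'm more interested in whether four strains represent four independent events. C. parapsilosis is largely clonal, and a hospital lineage could have inherited one divergent segment from a single ancestor. If the four group together across the genome, that alone would explain the sharing. SNV density also can't distinguish selection from an old haplotype, introgression or gene conversion, and the two genes could simply be passengers.

I'd read this as a real divergent haplotype, most likely shared by descent, and keep it as a candidate for selection. Next I'd check whether the four carry the same alleles, confirm that the published isolates have callable coverage there, and compare a tree of the region with a genome-wide tree. The same haplotype in otherwise unrelated hospital strains would be much more suggestive of adaptation than its presence in one clone. I'd then assemble the region, compare it with related species and gene family members to look for a donor, and see whether amino acid changes are enriched over synonymous ones, per available site, in either membrane protein.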